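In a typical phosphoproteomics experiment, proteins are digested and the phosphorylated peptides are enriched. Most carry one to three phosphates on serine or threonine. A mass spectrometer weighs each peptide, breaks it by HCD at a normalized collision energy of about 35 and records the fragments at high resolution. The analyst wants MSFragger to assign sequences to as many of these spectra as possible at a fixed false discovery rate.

The usual first choice is variable phosphorylation, which adds 79.96633 to the precursor and to every fragment containing the site. However, the precursor is weighed before collision and the fragments afterward, when most phosphates have gone.

A precursor with n phosphates weighs M + n × 79.96633, where M is the unmodified mass. This gives offsets of 0, 79.96633, 159.93266 and 239.89899, restricted to S, T and Y. Labile mode lets fragments match without that added mass, so a summed offset suffices for several phosphates.

A fragment losing phosphoric acid keeps 79.96633 − 97.97689 = −18.01056. Enter this as the fragment remainder and enable delta mass localization. Because water loss looks identical, retain neutral loss removal, and place sites afterward in PTMProphet's lability mode without the phosphoric acid loss.

Finally, since intact fragments are scarce, delete variable phosphate altogether. Its many positional forms probably raise the score threshold, although that explanation is untested. Deleting it yields roughly 15% more label-free matches than using both representations, and a few percent more with TMT. Near NCE 25, enough phosphate survives for the two searches to tie.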